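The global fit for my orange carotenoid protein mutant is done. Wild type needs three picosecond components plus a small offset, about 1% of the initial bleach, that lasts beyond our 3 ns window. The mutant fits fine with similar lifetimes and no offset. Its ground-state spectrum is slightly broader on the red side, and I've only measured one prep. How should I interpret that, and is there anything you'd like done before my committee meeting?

The mutant may form less of the long-lived photoproduct that leads to the red state, with its main excited-state decay unchanged. That's provisional, because a 1% offset is easily lost in noise. The red broadening could reflect the mutation, but also a different carotenoid mix or some red-form protein in this prep.

Before the meeting, average the raw signal from 1 to 3 ns for both proteins, normalised to the initial bleach, and refit the mutant with the offset fixed at 1%. If that fits equally well, you can't claim a difference.

I'd also compare steady-state photoconversion under identical blue light at about 10 °C, which takes an afternoon. If time allows, make a second prep and check its dark-adapted spectrum and carotenoid content. Meanwhile, report "no offset detected in one preparation" with your detection limit.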